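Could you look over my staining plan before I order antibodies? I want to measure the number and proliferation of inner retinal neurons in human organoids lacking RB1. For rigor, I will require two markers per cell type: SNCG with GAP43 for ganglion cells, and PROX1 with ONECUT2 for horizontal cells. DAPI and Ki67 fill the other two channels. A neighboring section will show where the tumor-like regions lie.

Replace the second neuronal marker in each panel with a cone-lineage marker. Tumor-like cone precursors can stain for SNCG and PROX1 and also transcribe GAP43 and ONECUT2, so they could pass both of your tests and be recorded as dividing neurons. A neighboring section cannot tell you the identity of the particular cell you are scoring.

Use DAPI, Ki67, RXRγ and either SNCG or PROX1 together. Try the panel on controls first, because RXRγ also marks some normal ganglion cells. If you lose those cells, test CRX or OTX2 and make sure it labels your tumor regions.

Follow each cell through a z-stack, matching cytoplasm to its own nucleus. Cells with the neuronal marker and no cone marker are candidate neurons, while cells with both go into a separate cone-like tally. Divide Ki67-positive candidates by all candidates to get the cycling fraction, and report numbers per organoid as well. Check cycling candidates for the progenitor marker VSX2 in a further panel. The scheme's accuracy is not established, so compare it with single-cell RNA sequencing if you can.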